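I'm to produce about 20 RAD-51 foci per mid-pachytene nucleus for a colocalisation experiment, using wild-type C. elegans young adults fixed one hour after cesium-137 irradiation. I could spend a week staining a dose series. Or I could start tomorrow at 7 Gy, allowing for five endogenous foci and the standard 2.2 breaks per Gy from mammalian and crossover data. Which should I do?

The shortcut rests on a number established in different subjects, and such numbers pull predictions toward those subjects. I'm reminded of marble burying: ordinary mice bury about half their marbles, which badly overpredicts what mothers with pups will do. My worms might likewise fall short of a mammalian expectation, leaving me about ten foci where I wanted twenty.

I'll take the week. These nuclei can add just 0.7 foci per Gy, a third of the break estimate, and nobody knows why. That puts my target near (20 − 5)/0.7, or 21 Gy. Since labs disagree, I'll check 0, 10, 20, 30 and 45 Gy, staying clear of 60, where focus positions shift. I'll score six gonads per dose across two replicates, interpolate, and confirm in a fresh batch.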